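Measuring restriction with deletion mutants

Deleting a whole restriction–modification locus can switch on a second barrier to incoming DNA. In Pectobacterium carotovorum RC5297, the PcaI methyltransferase silences the gene for a solitary methylation-dependent endonuclease, PcaII, by methylating its promoter. Deleting the locus releases PcaII, which restricts DNA carrying wild-type methylation. The mutant also takes ordinary E. coli plasmid poorly, and restoring the methyltransferase improves that transformation about a hundredfold. Dcm methylation may be the E. coli mark responsible, but this has not been shown.

Comparing wild type with only a whole-locus mutant can therefore underestimate restriction, or possibly miss it. Confirming by sequencing that the strains are otherwise identical does not exclude the problem, because no further mutation is needed. Good phage infection does not exclude it either, since restoring the methyltransferase raises titres of methylated phage ZF40 only about tenfold.

Whether this happens in other strains, with other restriction systems or during conjugation is not established, and the two systems are uncommon together even within this species.

For a system with a separable methyltransferase and endonuclease, this is a workable approach:

1. Delete only the endonuclease genes, preserving methylation.

2. Prepare the same plasmid from E. coli and the wild type. The E. coli preparation must carry unprotected recognition sites.

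3. Transform the wild type and the mutant with each preparation. For Pectobacterium, electroporate 100 ng into 50 μl of competent cells in a 0.1 cm cuvette at 1800 V, 25 μF and 200 Ω. Recover in 1 ml LB for two hours at 30°C before plating.

4. Calculate fold restriction as transformants per microgram in the mutant divided by that in the wild type, using the E. coli plasmid. Analyse log-transformed efficiencies. The ratio should approach one with wild-type-derived plasmid.

Before relying on a whole-locus mutant, run this check.

Transform it with equal amounts of plasmid from itself, wild type and E. coli, using independent preparations. If its own clearly beats the wild type's, suspect methylation-dependent restriction and use an endonuclease-only mutant. If only E. coli plasmid does poorly, also consider another restriction–modification system. If all perform alike, the whole-locus comparison is probably adequate for that plasmid.

Where a second barrier appears, express the methyltransferase while growing competent cells, alongside an empty-vector control. If it represses that barrier, transformation improves with methylated plasmid, while the mutant's own plasmid transforms well either way.

If you cannot run the check, use an endonuclease-only mutant. If you have only the whole-locus deletion, report the net change in transformation and leave the system's own contribution undetermined.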